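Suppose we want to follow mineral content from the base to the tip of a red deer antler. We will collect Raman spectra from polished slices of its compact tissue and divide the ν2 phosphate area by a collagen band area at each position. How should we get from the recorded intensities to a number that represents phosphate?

A Raman spectrum adds together light from everything in the illuminated volume. Around ν2 in bone, this gives:

Intensity = background + phosphate + matrix shoulder + underlying matrix signal.

Subtracting the background and integrating leaves three areas, P + S + U, where we wanted P alone. The mineral ratio therefore comes out too high.

The shoulder S peaks near 393 cm⁻¹ and covers about 380–410 cm⁻¹. A baseline anchored there sits too high and can remove part of P, so anchors must go elsewhere.

Since S is offset from P, it can have its own curve. Fit an averaged spectrum over 375–500 cm⁻¹ with four phosphate Gaussians and another near 392 cm⁻¹, and estimate P as A₁ + A₂ + A₃ + A₄. U shares the phosphate's position, so it may remain in this sum, as it does in a simple 410–460 cm⁻¹ integral. Both estimates rest on reasoning, without a comparative test.

The shoulder is documented at 633 nm in cattle cortex and human femur and maxilla. For antler, inspect your averages and, if it appears, apply the five-curve fit to every slice.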